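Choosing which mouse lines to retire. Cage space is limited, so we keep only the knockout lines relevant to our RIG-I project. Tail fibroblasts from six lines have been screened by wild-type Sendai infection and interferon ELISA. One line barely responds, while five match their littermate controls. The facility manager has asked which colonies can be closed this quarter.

Keep the poor responder, and retest the other five before closing any. This screen finds essential components, but cells lacking a partial contributor can respond fully to wild-type Sendai.

1. Run IL-6 on the saved screening samples. It is quick and may uncover an NF-κB defect, which IκBα transcripts can confirm.
2. Rescreen with established Sendai strains deficient in the antagonist C or V, next to wild-type virus under identical conditions. Add Newcastle disease virus and transfected in vitro-transcribed double-stranded RNA. Give this step priority, because an interferon defect may appear only when the stimulus changes.
3. Check IRF3 dimers, plus an early time course of non-α4 IFNα transcripts and secreted IFNα. The IRF7 branch can falter while IRF3 behaves normally.
4. Retain lines whose defects disappear when the protein is restored, since rescue excludes incidental differences between cultures.
5. Archive and retire lines that are normal throughout, noting that the verdict covers fibroblasts only.

We cannot predict how many lines will change category, because such concealment is documented for just one adaptor.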